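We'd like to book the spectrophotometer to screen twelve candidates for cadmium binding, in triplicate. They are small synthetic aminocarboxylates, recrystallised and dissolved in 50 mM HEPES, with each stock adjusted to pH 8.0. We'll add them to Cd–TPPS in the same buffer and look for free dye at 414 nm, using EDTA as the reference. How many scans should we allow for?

Acidic compounds might free the dye just by lowering the pH, but you have matched your stocks to the reagent. I also considered your reliance on a clean reference, since material accompanying an unknown can mute a response that the reference gives in full. That requires something in the samples to do the muting. In this assay the recognised culprit is protein, which can bind released TPPS and shift it toward the complex's 432 nm band, hiding real binders unless 0.1% SDS is included.

Your samples are pure small chelators in buffer, as free of protein as the EDTA, so the plain reagent is appropriate. Allow 42 scans: 36 for the candidates, three for EDTA and three for reagent blanks. Use 2 µM TPPS with 6 µM cadmium sulfate, scan from 400 to 450 nm, and score a gain at 414 nm with a loss at 432 nm as binding.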